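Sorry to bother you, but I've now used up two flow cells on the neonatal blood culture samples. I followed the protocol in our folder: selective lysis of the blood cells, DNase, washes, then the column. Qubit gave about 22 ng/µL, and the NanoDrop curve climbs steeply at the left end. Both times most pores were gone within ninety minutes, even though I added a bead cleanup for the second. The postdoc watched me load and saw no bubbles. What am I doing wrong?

Probably nothing in your handling. My best bet is the host depletion protocol (the lysis, DNase and washes), which can leave impure DNA that kills pores even after beads. The culprit is uncertain, but could be lysis detergent or SPS, the anticoagulant in most bottles, which can survive both columns and beads. The NanoDrop rise suggests chemical contamination, though it can't identify it, and Qubit won't warn you.

If these are flagged positive broths, skip depletion, since their DNA is usually mostly microbial already. Put 1 to 1.5 mL straight into an inhibitor removal kit such as QIAamp BiOstic Bacteremia, with no spin or washes beforehand, and remove human reads computationally. Column guanidine also gives that curve, but beads should have removed most of it. An extra column wash and dry spin will cover that.

Before using another flow cell, take uninoculated broth through your old protocol and add some eluate to a PCR that normally works. Inhibition, when a water extraction gives none, points to the bottle. In your new preps, look for a 260/230 of at least 2.2 and a 260/280 of at least 1.8, with NanoDrop and Qubit roughly agreeing. Otherwise clean with 1.8x AMPure XP beads, and leave out any that stay impure.

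Check the old run reports too. Low starting counts implicate the flow cells, while many "unavailable" pores mean blockage that a nuclease wash may reverse. Next time, confirm at least 800 pores, load one sample and stop if they fall quickly.

If it still fails, subculture and sequence colonies, which avoids the broth altogether. Plate some now, since those neonatal samples can't be replaced.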